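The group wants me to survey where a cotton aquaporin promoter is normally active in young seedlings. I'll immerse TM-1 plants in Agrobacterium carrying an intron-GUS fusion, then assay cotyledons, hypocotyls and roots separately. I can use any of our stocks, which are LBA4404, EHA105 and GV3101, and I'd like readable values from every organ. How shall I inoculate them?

Signal and stress rise together in cotton cotyledons. LBA4404 can give about fourfold more GUS than EHA105 and tenfold more than GV3101, but it also induces a wound marker most, which could distort my picture of normal expression. That ranking may not carry over to other organs, so I'll include 35S intron-GUS and promoterless controls for each. Tween 20 adds signal without further marker induction, unlike Silwet L-77. I'll reserve LBA4404 for limiting signal where stress wouldn't confuse the answer, and start the survey with EHA105 plus 0.01% Tween 20.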